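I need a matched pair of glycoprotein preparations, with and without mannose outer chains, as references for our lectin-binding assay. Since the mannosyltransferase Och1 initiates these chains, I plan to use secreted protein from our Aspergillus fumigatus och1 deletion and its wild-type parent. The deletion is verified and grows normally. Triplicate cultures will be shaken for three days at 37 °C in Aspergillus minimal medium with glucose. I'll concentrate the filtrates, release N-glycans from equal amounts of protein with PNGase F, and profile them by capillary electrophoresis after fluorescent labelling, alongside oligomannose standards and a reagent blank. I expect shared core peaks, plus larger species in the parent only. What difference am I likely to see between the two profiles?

Let's start with a glycan leaving the ER on one of your proteins. It should carry about eight or nine mannoses in either strain. In the Golgi, Och1 can add the mannose on which an outer chain is built, and in baker's yeast that happens extensively. But Aspergillus also has mannosidases that trim the same precursor, and its secreted proteins mostly carry modest oligomannose glycans, sometimes with galactofuranose. So having the gene doesn't establish that the parent will make outer chains in your flasks.

Does anything here tell us that it will? Verifying the deletion shows that the gene is gone, but says nothing about how much the parent uses it. Normal growth fits either dispensable chains or a pathway that is barely active. And glucose minimal medium gives me no particular reason to expect strong elongation. Related transferases might cover for the deletion, though that would also make the profiles more alike.

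Then the protein is secreted and sits for up to three days at 37 °C with the fungus's own enzymes. Any extended chains could be trimmed there, while mannan-rich proteins anchored in the wall would largely be removed with the mycelium. Both would shrink the difference in the filtrate.

Could the analysis be hiding much? PNGase F should release these glycans with or without outer chains, and your standards and blank cover sizing and reagent peaks. Each glycan gets only one fluorophore, though, so a small extended population spread over many lengths could disappear into the baseline. An abundant, moderately extended series should show up, but that still needs the parent to make it. Even a peak beyond Man9 could reflect galactofuranose rather than an outer chain.

So I'd expect little or no reproducible difference, with both profiles dominated by shared peaks around Man5 to Man9 and no convincing parent-only ladder. That wouldn't mean the deletion failed, but it would leave you without your positive reference. For the lectin assay, I'd make the pair from secreted protein of Saccharomyces cerevisiae and its matched och1 deletion, where outer-chain synthesis is constitutive in the parent, and confirm the contrast with your planned profiling before using them as references.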